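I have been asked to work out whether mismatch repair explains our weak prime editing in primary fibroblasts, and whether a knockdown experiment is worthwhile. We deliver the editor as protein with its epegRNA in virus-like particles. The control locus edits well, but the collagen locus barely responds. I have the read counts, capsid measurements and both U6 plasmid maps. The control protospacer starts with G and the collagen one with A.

First I need to count the spacer bases in the collagen guide's expected transcript. If someone put a G ahead of that A, I will remake it at 20 nucleotides before testing repair. The control would have escaped that addition, so the two loci would not be a fair comparison.

Particles give each cell a small, transient supply of editor, and the guide tends to be scarce. A protruding G probably makes loading worse. At some sites it leaves only a third to a fifth of the editing, which I could easily blame on mismatch repair.

I will order the native A-start spacer and one with that A changed to G, checking that the overhang contributes nothing extra. I will package both alongside the existing guide, titrate equal particle numbers in replicate, and measure clean edits among all aligned reads around day three.

The effect is known from only a few sites, so I need my own comparison below the plateau. If the best guide still performs badly, silent substitutions and the knockdown come next.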